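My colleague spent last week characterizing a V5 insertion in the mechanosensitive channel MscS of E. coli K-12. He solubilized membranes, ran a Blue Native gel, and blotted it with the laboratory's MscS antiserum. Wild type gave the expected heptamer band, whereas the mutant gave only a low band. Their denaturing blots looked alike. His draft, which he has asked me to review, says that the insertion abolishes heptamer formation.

Reading a lost band as lost assembly is customary, but it assumes that the serum detects every form of the mutant. Even polyclonals can reveal small species while missing complete channels, and denaturing blots cannot check this. He should blot one extract twice under native conditions, using titrated antiserum and anti-V5. Since V5 may also go unseen, he should patch-clamp the mutant in a strain lacking the native channel. The draft should say "heptamer not detected" unless both antibodies show only smaller forms and the recordings reveal a matching defect.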